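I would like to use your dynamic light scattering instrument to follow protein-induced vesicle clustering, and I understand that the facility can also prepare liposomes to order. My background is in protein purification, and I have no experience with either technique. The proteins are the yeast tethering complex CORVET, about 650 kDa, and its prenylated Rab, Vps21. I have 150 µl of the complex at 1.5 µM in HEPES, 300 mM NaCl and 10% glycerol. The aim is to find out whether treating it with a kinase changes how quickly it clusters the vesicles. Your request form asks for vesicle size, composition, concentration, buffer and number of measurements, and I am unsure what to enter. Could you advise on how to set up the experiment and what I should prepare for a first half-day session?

I would request 0.5 ml of 100 nm liposomes at 2 mM lipid, in 20 mM HEPES pH 7.4, 150 mM NaCl and 1 mM MgCl2. For composition (molar), enter 38.6% PC, 18% PE, 4.4% PS and 2% PA, all dilinoleoyl, plus 18% soy PI, 10% long-chain PI3P, 8% ergosterol and 1% diacylglycerol. Avoid substitutions, since the customary 1 to 2% PI3P, palmitoyl-oleoyl lipids or plain PC/PE can make active CORVET look inactive. Enter twelve 10-minute time courses.

Beforehand, prepare kinase-treated and mock-treated CORVET (ATP without kinase), and spin out aggregates. Load Vps21 onto the liposomes with GTP and excess EDTA for 20 minutes at 30°C, then add excess magnesium.

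Use 50 µl reactions at 0.1 mM lipid and 100 nM Vps21, matching salt and glycerol throughout. Record a baseline, add CORVET and read every 20 seconds.

First try 10, 30 and 100 nM CORVET, plus no-CORVET, no-Rab and kinase-only controls. Then compare treated and mock in triplicate at a dose giving gradual growth, using the initial slope of diameter against time.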